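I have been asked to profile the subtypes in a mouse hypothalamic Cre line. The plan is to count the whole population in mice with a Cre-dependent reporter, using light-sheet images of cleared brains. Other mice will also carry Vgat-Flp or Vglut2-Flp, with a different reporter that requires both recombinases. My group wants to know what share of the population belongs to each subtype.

Ordinarily I would divide each dual-reporter count by the Cre-only count, but that assumes two reporters in different mice reveal nested populations. I know of a fly split-GAL4 line whose transmitter intersections in the female abdominal ganglion add up to almost double the parent. That does not tell me what mice do, but it gives me reason to check.

First I need all three genotypes listed separately, with mean, spread and number of mice. Then I will set the sum of the intersections against the parent. An excess would warn me, though a comfortable fit would not identify any cells.

The shares have to come from inside the parent genotype. I can section some Cre-reporter brains, detect Vgat and Vglut2 transcripts alongside the reporter and nuclei, and score blind under fixed imaging settings. For each marker and mouse, I will divide double-positive cells by all reporter cells examined.

I will request that tissue now. Until it is scored, the group gets counts from me, with no percentages and no "neither" category.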